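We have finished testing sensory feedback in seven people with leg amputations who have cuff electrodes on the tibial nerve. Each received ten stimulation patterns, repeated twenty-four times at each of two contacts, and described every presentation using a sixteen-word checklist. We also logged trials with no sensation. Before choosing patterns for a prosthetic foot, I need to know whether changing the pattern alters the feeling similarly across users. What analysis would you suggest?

Measure the distances between patterns within each user's answers, then compare those distances across users. One person may switch from "knocking" to "humming" just where another switches from "twitching" to "prickling." Correlating their word frequencies would make them seem to disagree. Removing word baselines cannot repair this, because different words still carry the change.

1. For each user and contact, make a pattern-by-word table of selection proportions, omitting unfelt trials.
2. Run principal component analysis on each table, with columns centred but not standardised. Retain enough components to cover 95% of the variance. This combines related words and has little effect on distances.
3. For each pair of patterns, calculate d = √Σ(difference in component score)². This is the essential step, because the result no longer depends on which words changed.
4. Divide each distance matrix by its largest entry so the contacts share a scale, then average each user's two matrices.
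5. Extract the 45 entries above the diagonal. The diagonal's zeros would exaggerate agreement.
6. Calculate Pearson's r for all 21 pairs of users. Report the mean beside the word-level correlation, which reflects shared vocabulary.

Those pairs overlap, so get a confidence interval by jackknifing, leaving out one user at a time. For a chance level, repeatedly shuffle each user's pattern labels, moving rows and columns together. To gauge noise, correlate distances from random halves of each user's trials and estimate reliability as 2r/(1+r).

Plot the matrices, and recalculate within clusters if one sharp divide dominates. Also regress distances on differences in stimulation settings to see whether intensity alone accounts for them.

Strong agreement would mean that users find the same patterns relatively similar, without proving that they feel the same thing. The method has had little validation, so consider collecting direct dissimilarity ratings as a check.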